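A nerve terminal can stay a hotspot of energy transfer between two tagged fusion proteins while releasing nothing. I've been reading that cutting their untagged partner blocks secretion, yet the pair probably goes on associating. The general point is that evidence of one requirement being met can persist when the whole job has become impossible.

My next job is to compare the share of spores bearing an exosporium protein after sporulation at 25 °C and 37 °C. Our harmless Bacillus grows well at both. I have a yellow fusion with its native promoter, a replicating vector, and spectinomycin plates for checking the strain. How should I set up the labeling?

If I used that vector and checked resistance, I would also be certifying a whole process from one requirement. Resistance would be my hotspot, and a fluorescent surface my secretion. In between, the mother cell must make the fusion, which must mature, assemble and remain attached. Failures there would leave my plates looking perfect. I would assume too much labeling, and might report a quirk of the vector as an effect of temperature on the protein.

The match is only logical, since I have no missing partner to blame. Plasmid fusions can leave many spores dark at over 99% retention, but the cause is unknown, and I can't calculate the shortfall from segregation.

I'll put one copy into the amylase locus, keeping the native promoter and ribosome binding site. That should trade brightness for labeling above 90%, though the evidence covers just one species. At each temperature I'll select three hundred spores in brightfield, score them against untagged spores, and repeat with independent preparations.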